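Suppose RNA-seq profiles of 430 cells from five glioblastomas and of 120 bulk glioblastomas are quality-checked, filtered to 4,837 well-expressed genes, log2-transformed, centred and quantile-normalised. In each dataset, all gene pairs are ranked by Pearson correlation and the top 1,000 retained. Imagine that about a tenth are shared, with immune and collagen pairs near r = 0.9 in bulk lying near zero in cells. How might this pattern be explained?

A correlation measures whether two genes rise and fall together across the units sampled. A bulk profile averages malignant cells, macrophages, vessels and stroma, whose proportions vary widely between tumours. Genes characteristic of one cell type therefore move together as its abundance changes, even if they are not coordinated within any cell. Across single cells from a largely malignant population, variation instead reflects cell cycle, cell state, tumour of origin and measurement noise. Centring and quantile normalisation do not remove this distinction.

The 4,837 genes give about 11.7 million pairs, so one might wonder whether sampling alone makes the lists differ. It will shuffle pairs near the cutoff and lower the overlap somewhat. However, with 120 tumours, a correlation of 0.9 has a rough 95% interval of 0.86 to 0.93, and with 430 cells, a correlation near zero is uncertain by roughly 0.1. Even allowing for selection of the highest values and for cells sharing tumours, chance is far too small to open that gap across whole groups of functionally related genes. Two random lists would also share only about 0.1 of a pair on average, so 100 shared pairs represent real common structure.

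The pattern is best explained by tissue composition. Tumours with more macrophages and microglia contain more of many immune transcripts at once, and those with more vascular and stromal tissue contain more of several collagens, giving correlations near 0.9. Among individual tumour cells, that variation in mixture is absent, and the same genes are weakly or sporadically detected, leaving correlations near zero. The shared tenth probably reflects programmes that vary both between cells and between tumours, such as proliferation and ribosomal protein expression. The two lists differ mainly because they capture different sources of biological variation.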